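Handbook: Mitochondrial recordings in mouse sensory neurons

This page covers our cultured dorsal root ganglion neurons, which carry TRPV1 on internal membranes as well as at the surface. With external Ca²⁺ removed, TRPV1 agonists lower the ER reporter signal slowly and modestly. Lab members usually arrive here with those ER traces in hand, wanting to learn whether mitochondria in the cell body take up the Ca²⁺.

The customary choice is 4mtD3cpv, because ratios resist artifacts. However, it can report a brisk ATP response yet overlook a leak that SERCA mostly pumps back.

1. Express mito-R-GECO1 instead, allowing 48 hours. It is more sensitive just above resting matrix Ca²⁺.
2. Use Ca²⁺-free buffer with 1 mM EGTA, so surface channels admit no Ca²⁺.
3. Find the resiniferatoxin dose using the ER reporter. Go up to 10 µM, because internal TRPV1 may need that much.
4. Capture red fluorescence every 5 seconds through baseline and the first minutes of agonist. A 30-minute incubation can leave you measuring a decrease.
5. Close with 1 µM ionomycin, which verifies a working probe and remaining stores.
6. Compare background-corrected (F − F₀)/F₀, where F₀ is baseline, with time-matched vehicle to account for drift. Count responders, since neurons vary.
7. Run knockdown and matrix pH controls, because high doses can act off target and alkalinization brightens the probe.

This advice comes from a single cardiac cell line, so verify dose and timing in neurons.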